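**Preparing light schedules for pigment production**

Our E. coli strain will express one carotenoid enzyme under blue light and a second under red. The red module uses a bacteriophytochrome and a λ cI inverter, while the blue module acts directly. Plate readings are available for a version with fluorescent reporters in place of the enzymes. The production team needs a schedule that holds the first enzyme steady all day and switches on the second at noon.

1. Write down the expected cI level in each phase. It is high in the morning, when the red output is off, and falls after noon. High cI can suppress the blue module without a designed target, so constant blue light may give an afternoon rise. Adding blue to offset burden would worsen that rise.

2. Measure both reporters across a grid of both intensities, including zero and red near 1–2 µW/cm², because these sensors can be very sensitive. Strong blue may activate them too.

3. At fixed blue, divide the blue reporter's background-corrected fluorescence per OD with red by that without. Above one suggests suppression, below one suggests burden, and near one may conceal both.

4. Repeat without the inverter. Losing the dependence implicates it, although this control reverses the red response and does not match burden.

5. Choose a separate blue intensity for each phase from the grid, so that both give the target expression. Expect provisionally to need less after noon.

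6. Confirm the schedule with the real enzymes. Suppression is not universal, and a costly enzyme can make burden dominate.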